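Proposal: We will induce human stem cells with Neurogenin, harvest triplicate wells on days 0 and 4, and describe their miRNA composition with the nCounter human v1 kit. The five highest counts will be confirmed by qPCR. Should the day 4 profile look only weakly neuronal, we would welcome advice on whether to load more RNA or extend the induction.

Review: Everything here, including the choice of what to confirm, passes through one capture step. Such steps recover some sequences poorly every time, and further sampling repeats the distortion. Cloned DNA pools are similar: designs can dwindle for unresolved reasons, and picking more colonies helps little.

Your capture step is the panel. If it misses a major neuronal miRNA, the others will gain its share, and a good induction could be judged a poor one.

The v1 kit can indeed miss miR-124 when qRT-PCR indicates that it dominates induced neurons, though the evidence is limited and the reason unknown. Before changing the protocol, assay miR-124 and your other expected miRNAs in the same RNA. Include two anchors measured well on both platforms, such as miR-302a and miR-96. For each anchor, estimate the missing counts as normalised anchor counts × 2^(anchor Cq − target Cq). Insert the average, label it as qPCR-derived, and recompute every share.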